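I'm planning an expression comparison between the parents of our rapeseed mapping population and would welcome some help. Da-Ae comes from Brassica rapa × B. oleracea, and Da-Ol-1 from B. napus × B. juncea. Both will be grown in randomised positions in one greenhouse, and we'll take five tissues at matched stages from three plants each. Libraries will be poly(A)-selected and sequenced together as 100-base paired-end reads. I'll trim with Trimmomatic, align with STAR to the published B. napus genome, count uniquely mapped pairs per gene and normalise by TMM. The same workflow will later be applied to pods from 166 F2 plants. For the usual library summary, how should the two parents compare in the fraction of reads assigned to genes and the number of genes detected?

The comparison depends on how well each parent's transcripts match the A and C subgenomes of the reference. Da-Ae is a resynthesised B. napus, with A from B. rapa and C from B. oleracea. Da-Ol-1 received A from both parents, C from B. napus and potentially some B from B. juncea. Neither is the reference cultivar, but differences of roughly 1% in exons amount to about two mismatches per read pair, which STAR readily tolerates.

Retained B sequence is the obvious candidate for an imbalance. However, the B chromosomes lack pairing partners in the initial AABC hybrid and tend to be lost during breeding towards a stable, fertile rapeseed line, usually leaving a few segments at most. Many B transcripts would also still align to their A or C relatives. As a rough illustration, if 3% of transcripts came from B segments and half went unassigned, the assigned fraction would fall by only about one percentage point. A ten-point gap would require several whole B chromosomes, which is unlikely in an established mapping parent. Misalignment could distort counts or F2 genotypes within an introgressed region, but would barely affect library totals.

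Exchanges between A and C chromosomes, common in resynthesised lines, could also remove some gene copies from Da-Ae. These would probably involve hundreds to a couple of thousand of about 100,000 annotated genes, with reads largely shifting to the duplicated partner. Ambiguous mapping between A and C copies will cost both parents similarly.

The two parents should therefore look much alike on both measures. Rough expectations are 65–80% of pairs assigned to genes and 50,000–65,000 genes detected per library, depending on depth and threshold, with the parents within a few percent of each other. Tissue and sequencing depth should matter more than parentage, so detection is best compared within each tissue at similar depth. The workflow is suitable as planned.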